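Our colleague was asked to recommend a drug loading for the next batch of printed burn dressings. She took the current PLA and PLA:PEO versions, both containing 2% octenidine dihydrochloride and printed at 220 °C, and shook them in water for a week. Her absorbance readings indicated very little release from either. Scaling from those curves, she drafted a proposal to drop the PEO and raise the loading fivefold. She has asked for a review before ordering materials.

The order should wait, because these curves support neither change. Printing heat can turn this water-soluble salt into a sparingly soluble material that remains antimicrobial. Her readings may therefore reflect what water can take up. A PEO blend can appear to release almost nothing in water and still empty almost completely into surfactant. She risks removing the useful ingredient and adding unnecessary drug.

The decision needs a repeat test:

1. Heat drug powder to reproduce any filament extrusion, then hold it at 220 °C for five minutes.
2. Combine 20 g Tween 20 with 980 g water, and determine the heated powder's solubility in it at 37 °C.
3. Assay the dressings' drug content. Allow 20 mL per weighed piece, or more if 3 × drug load / heated-drug solubility exceeds that. Recalculate for any higher loading.
4. Set up matching vessels of water and simulated wound fluid. Shake everything at 37 °C and 100 rpm, exchanging 1 mL for warm medium at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours.
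5. Measure at 280 nm, correcting for background with unloaded prints and standards in each medium. For HPLC, first verify that heating leaves the drug's peak unchanged.
6. Compute the fraction released as (CₙV + vΣCᵢ)/M. Here Cₙ is the latest concentration, V the vessel volume, v the withdrawn volume and M the assayed content, and the sum covers previous samples.
7. Extract the used pieces to account for the remaining drug.

If a formulation releases well only in Tween, the medium was limiting it. If it retains recoverable drug in both Tween and water, the polymer is the obstacle. That comparison should inform the choice about PEO. Loading should rest on the wound-fluid results and an antibacterial test, since Tween probably overstates delivery and low release can still be effective.

The evidence behind this concern is narrow, and Tween may partly work by wetting the polymer. Comparing her powder's solubility before and after heating will check it directly.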